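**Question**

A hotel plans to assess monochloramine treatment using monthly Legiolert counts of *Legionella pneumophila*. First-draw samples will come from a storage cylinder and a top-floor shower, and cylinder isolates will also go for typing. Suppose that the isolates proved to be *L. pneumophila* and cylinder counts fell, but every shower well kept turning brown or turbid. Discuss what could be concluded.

**Model answer**

Identity would be established at one site and assumed at another. A supposedly exclusive signal can have additional sources in a new setting. For example, a "neuron-specific" genetic switch also labels sensory hair cells in newborn gerbil ears, possibly because of a high local dose.

The shower may likewise house other bacteria that change the wells. Its count would then be inflated, and the treatment blamed without good evidence.

Such false positives can repeatedly saturate one outlet despite true positives elsewhere, so the shower's results would be presumptive, proving neither failure nor success. The hotel should retain every tray until random positive wells of both sizes have undergone species-specific PCR. If any are negative, it should test the rest and recalculate from confirmed wells. If the trays are gone, it must resample before judging the treatment.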